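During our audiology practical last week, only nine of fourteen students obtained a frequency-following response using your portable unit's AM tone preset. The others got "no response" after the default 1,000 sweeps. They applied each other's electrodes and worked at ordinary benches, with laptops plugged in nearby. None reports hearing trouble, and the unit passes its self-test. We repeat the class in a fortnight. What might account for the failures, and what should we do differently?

Most likely, 1,000 sweeps were too few to overcome classroom noise from poor electrode contact, muscle tension and laptop chargers. The self-test doesn't assess these, and "no response" here doesn't establish a hearing problem.

Next time, prepare the skin with abrasive gel and check that impedances are below 5 kΩ and within 2 kΩ of each other. Unplug the chargers, have students recline with eyes closed and jaws loose, check earphone fit, and collect 3,000 sweeps, which cuts noise by about 40%.

Beforehand, retest two of the five this way, alongside someone who passed. If they still fail, try the other ear and fresh electrodes, then send us the recordings and settings. Anyone repeatedly failing with clean recordings should be offered a private hearing screen.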